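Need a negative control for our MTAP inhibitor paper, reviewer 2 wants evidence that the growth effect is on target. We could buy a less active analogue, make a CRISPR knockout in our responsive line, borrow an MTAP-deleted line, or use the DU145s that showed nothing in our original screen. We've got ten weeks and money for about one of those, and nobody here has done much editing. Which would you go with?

I'd make the knockout, because it tests target dependence in the same background. Use a pool to skip cloning: electroporate Cas9 protein with two or three synthetic guides, ideally through a core facility, alongside a nontargeting control. Allow about four weeks to confirm loss by western blot, then assay promptly, before unedited cells take over.

On-target activity predicts that the knockout mimics the drug and that inhibitor adds nothing further. If your assay includes MTA, test it alone too, using heat-inactivated serum to limit its breakdown.

If the line transfects poorly, buy the analogue instead, ideally one at least 100-fold weaker. The deleted line and DU145 differ in too many other ways to settle this. Your existing DU145 data help argue against acute toxicity, but prostate lines can respond late to MTAP inhibition, so only call them nonresponsive if they stay flat for at least 12 days with inhibitor plus 20 µM MTA.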